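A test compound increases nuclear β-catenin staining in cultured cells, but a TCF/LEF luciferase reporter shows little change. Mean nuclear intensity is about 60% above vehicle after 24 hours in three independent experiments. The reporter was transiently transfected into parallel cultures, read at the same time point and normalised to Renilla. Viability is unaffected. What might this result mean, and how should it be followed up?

My best bet is that the extra β-catenin is driving little transcription, since nuclei also brighten when the protein builds up throughout the cell, but first you need to know that the reporter can respond. I would follow up in this order:

1. Test the reporter with Wnt3a (about 100 ng/ml) or CHIR99021 (3 to 5 µM), using FOPflash as a negative control. A weak response points to poor transfection or low TCF/LEF activity. If the baseline is already high, as in APC-mutant cells, there may be little room for an increase.
2. Inspect the raw firefly and Renilla values. A rise in Renilla can hide induction, and the compound may inhibit firefly luciferase, which you can check by adding it to an active lysate.
3. In your existing images, subtract background and calculate each cell's nuclear to cytoplasmic ratio. If both compartments brighten and the ratio stays flat or falls, you have accumulation without nuclear enrichment. TGFβ can do this in fibroblasts without activating Wnt transcription, but that may not hold in other systems, so check that your ratio rises with CHIR99021 and confirm by qPCR.
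4. Measure AXIN2 and another target, such as NKD1, by qPCR at 4, 8 and 24 hours. This is the most informative single experiment, because it bypasses transfection and catches transient responses.
5. Verify the localisation by confocal imaging or fractionation. Changes in cell shape can put more cytoplasmic signal over the nucleus. Include treated, unstained cells to check for compound fluorescence.

If the targets rise, trust them over the reporter and confirm dependence with β-catenin knockdown. If they stay flat despite confirmed nuclear enrichment and working controls, report enrichment without detectable TCF/LEF activation, then combine the compound with Wnt3a to see whether it blocks transcription.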